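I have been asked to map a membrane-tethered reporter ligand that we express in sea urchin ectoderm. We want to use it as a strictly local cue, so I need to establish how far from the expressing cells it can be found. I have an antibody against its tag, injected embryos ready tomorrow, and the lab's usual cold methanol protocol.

A tethered ligand could go wherever the membrane goes, including along basal cytonemes up to 15 µm long. Those projections carry most Ephrin signal, yet methanol and ordinary formaldehyde lose them while the ectoderm stains convincingly. I could get a falsely local answer.

I will instead drain the embryos and fix for 20 minutes with formaldehyde in PEM, the PIPES, EGTA and magnesium buffer used to stabilize cytoskeletons. Ephrin is my only precedent, so I will check preservation with phalloidin and compare against live membrane-GFP embryos before trusting any absence of reporter beneath the cells.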